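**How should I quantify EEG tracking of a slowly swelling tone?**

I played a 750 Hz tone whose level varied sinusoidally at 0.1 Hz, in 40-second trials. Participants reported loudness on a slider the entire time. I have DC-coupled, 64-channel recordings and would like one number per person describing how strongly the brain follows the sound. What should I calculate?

**Accepted answer**

The usual first move is to sum 0.1 Hz and its harmonics, but your slider makes that unsafe. Continuous rating can produce peaks at 0.2 and 0.3 Hz with little effect at 0.1 Hz, so the sum could largely describe the rating. Stick to the fundamental.

First remove the brief responses to each swell, whose repetition can pass for an oscillation. Take a 0.5-second moving mean of each trial and call it A. Apply a 2-second median filter to A, then a Gaussian with 1-second full width at half maximum, giving B. Fourier transform trial − A + B over all 40 seconds.

With L as trial-averaged log power around Cz (average reference), your number is L(0.1) − [L(0.075) + L(0.125)]/2.

Check that it exceeds zero across people and that intertrial phase coherence beats random phases. With sound, the honest conclusion may be "no reliable response."

Also collect listening-only runs, and count only harmonics that persist there, using those estimates. The evidence is limited, so until then treat even your fundamental as provisional.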